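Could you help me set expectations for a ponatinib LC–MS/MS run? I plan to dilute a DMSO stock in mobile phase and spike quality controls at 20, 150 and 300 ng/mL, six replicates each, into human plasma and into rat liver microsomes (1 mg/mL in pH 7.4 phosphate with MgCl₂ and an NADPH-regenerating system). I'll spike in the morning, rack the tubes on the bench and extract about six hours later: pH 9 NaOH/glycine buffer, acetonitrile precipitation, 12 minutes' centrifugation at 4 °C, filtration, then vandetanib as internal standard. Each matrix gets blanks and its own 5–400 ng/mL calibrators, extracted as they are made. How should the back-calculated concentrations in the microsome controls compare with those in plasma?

Liver microsomes supplied with magnesium and regenerating NADPH are a working drug-metabolising system, and ponatinib is a cytochrome P450 substrate, notably of CYP3A. Oxidation and N-demethylation will begin as soon as you spike. Room temperature slows these reactions, but six hours at 1 mg/mL protein is a long incubation. Your controls are only about 0.04–0.56 µM, so you cannot count on saturating the enzymes.

The microsome controls should therefore read low at all three levels, probably well outside the usual ±15%, and the 20 ng/mL samples could fall below your lowest calibrator. The exact loss depends on the preparation's activity. Plasma lacks this P450 system, so those controls should be much closer to nominal.

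Matrix-matched calibrators won't compensate because they are extracted immediately, and vandetanib goes in after the loss has happened. Even tight replicates could all be wrong together.

To measure assay accuracy, omit the NADPH system, use heat-inactivated microsomes, or quench each control immediately after spiking. For bench stability, compare zero and six hours without NADPH.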